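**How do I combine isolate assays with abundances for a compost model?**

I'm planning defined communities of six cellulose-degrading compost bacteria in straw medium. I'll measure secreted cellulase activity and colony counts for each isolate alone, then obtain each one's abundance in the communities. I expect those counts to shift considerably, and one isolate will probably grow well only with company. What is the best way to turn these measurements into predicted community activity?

**Best answer**

Start by adding the isolates' monoculture rates, and leave out the abundances until you have shown that activity per cell holds steady.

In starch-degrading Bacillus and Paenibacillus communities, secreted activity is not proportional to final count, and weighting by abundance makes the prediction error severalfold larger. Whether that reflects repression by breakdown products or counts being a poor guide to producing biomass, the unweighted total is the better choice there.

Cellulase could behave differently, so test your main producer. Grow triplicates alone to its monoculture density, its community density and an intermediate one, with the same straw loading and harvest time. Divide activity by count. Weight that isolate by abundance only if the three values are about equal. Otherwise keep the simple total and check it against a few communities.

Your dependent isolate needs separate treatment. In the amylase system, per-cell predictions can be wildly wrong when partners rescue a poor grower, and even the simple total comes out low. Plan to assay every community containing that isolate directly.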